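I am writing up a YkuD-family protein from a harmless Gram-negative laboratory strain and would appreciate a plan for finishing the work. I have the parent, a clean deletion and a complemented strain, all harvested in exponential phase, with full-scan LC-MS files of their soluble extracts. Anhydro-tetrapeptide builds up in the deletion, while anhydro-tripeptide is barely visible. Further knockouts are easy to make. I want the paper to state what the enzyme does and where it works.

Reopen those files and quantify UDP-MurNAc-tetrapeptide alongside UDP-MurNAc-pentapeptide. If the deletion removed the cytoplasmic L,D-carboxypeptidase, Mpl should be attaching untrimmed peptides to UDP-MurNAc. The tetrapeptide precursor would go from essentially nothing to a major peak, and the pentapeptide would shrink. If you removed a periplasmic L,D-transpeptidase, that new peak should be absent.

Your present peaks cannot make this distinction. They are debris from the wall, and a wall made without the transpeptidase has few tripeptide stems to release. Complementation reverses either defect. In fact, your very low tripeptide is a reason to examine the wall, which can keep supplying tripeptide when only cytoplasmic trimming is lost.

Continue in this order.

1. Isolate sacculi, digest them with muramidase and compare the profiles. Loss of 3-3 bridges, tripeptides and glycine-exchanged stems supports a transpeptidase, as does weaker side-wall staining with fluorescent D-amino acids. A carboxypeptidase mutant should still stain and may have more 3-3 bridges despite less overall cross-linking. Compute the overall figure from molar percentages as dimers + 2 × trimers + 3 × tetramers.

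2. Block fragment uptake by deleting ampG in parent and mutant, then measure both cells and culture fluid. For a cytoplasmic enzyme, the strains should now have similar anhydro-tetrapeptide levels, and the tetrapeptide precursor should drop below the pentapeptide without necessarily vanishing. A continuing fragment difference points upstream of import.

3. Look for a predicted signal peptide and image a fluorescent fusion, after verifying that it is full length and rescues the deletion.

4. Test purified protein with a known carboxypeptidase as the positive control. That activity should shorten disaccharide-tetrapeptide to tripeptide and spare pentapeptide.

Treat these expectations as directions, since they derive from one species with one transpeptidase. Check your genome for additional transpeptidases and periplasmic carboxypeptidases, and if results conflict, test whether your Mpl accepts tetrapeptide. Until the evidence agrees, claim only an altered balance of turnover products.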